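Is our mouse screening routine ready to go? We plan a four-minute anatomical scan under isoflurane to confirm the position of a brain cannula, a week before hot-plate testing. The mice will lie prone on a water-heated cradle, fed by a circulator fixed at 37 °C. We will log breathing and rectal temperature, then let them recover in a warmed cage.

Best answer: Heating from underneath before a pain assay does resemble a known problem. When a heater is turned up until a body's interior reaches target, a small contact can become very hot in making up for losses elsewhere. In mice, that can mean 44–47 °C over the pipes with the back near 35 °C, which calls for interface measurements and a warmer enclosure.

For that to happen, the heat source must be allowed to rise well above core temperature. Yours stays at 37 °C whatever the rectal probe reads, and water cannot heat skin beyond its own temperature. The floor therefore stays below the 40–42 °C at which heat nociceptors begin firing. The mice may cool slightly, which your monitoring and recovery cage already provide for. Run the screen as written.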